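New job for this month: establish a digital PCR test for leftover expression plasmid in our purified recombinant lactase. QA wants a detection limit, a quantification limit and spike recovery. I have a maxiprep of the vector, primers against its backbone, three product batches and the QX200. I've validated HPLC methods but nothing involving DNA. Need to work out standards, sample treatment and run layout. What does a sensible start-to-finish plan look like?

Treat it as an HPLC impurity validation, with extraction recovery as the main risk. First agree the limit in ng DNA per gram and the acceptance criteria with QA.

In week one, linearize the maxiprep outside the amplicon and confirm the cut on a gel beside uncut plasmid, since supercoiled DNA can read low. Digest in the enzyme's own buffer at 37°C, because some enzymes, including HindIII-HF and BamHI-HF, may barely cut in EvaGreen supermix at room temperature. Measure the linear stock by Qubit, and dilute it fresh in low-bind tubes with carrier. One nanogram of a 5 kb plasmid is about 185 million copies. With EvaGreen supermix and 100 nM primers, run a 55 to 65°C gradient. Keep the stock away from your setup bench, and check blanks early and with each supermix lot because reagents can contain backbone DNA.

In week two, digest 10 to 20 mg of product with proteinase K at 56°C for an hour, then purify with a kit that retains short fragments. Spike before and after extraction to distinguish loss from inhibition. Simple dilution and heating is an alternative if your limit is generous.

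In week three, run spiked matrix at roughly 2, 5, 10, 25, 100, 1,000 and 10,000 copies per reaction over three days, totaling 20 replicates per low level, with eight blanks per plate, including extraction blanks. The detection limit is the lowest level exceeding the blank cutoff 95% of the time. The quantification limit typically needs a CV within 25% and 70 to 130% recovery.

Finally, extract each batch in triplicate, unspiked and at three spike levels, and report plasmid equivalents per gram.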